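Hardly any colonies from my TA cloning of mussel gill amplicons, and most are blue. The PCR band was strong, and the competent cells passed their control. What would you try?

My best bet is missing A overhangs, so check which polymerase you used.

- Proofreading enzymes leave blunt ends. Purify the product, then incubate with Taq, buffer and 0.2 mM dATP for 20 minutes at 72 °C.
- If you used Taq, make fresh product, since overhangs are lost in storage. Finish with a 10 minute extension and clean it up, avoiding UV exposure.
- A strong band can mean too much insert. Use about a 3:1 molar ratio to vector, with fresh ligase buffer, overnight at 4 °C (or briefly at room temperature for TOPO).

Run the kit's control insert alongside. If that fails too, replace the vector and ligase. If only yours fails, switch to a blunt cloning kit. Meanwhile, screen your white and pale blue colonies by PCR.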